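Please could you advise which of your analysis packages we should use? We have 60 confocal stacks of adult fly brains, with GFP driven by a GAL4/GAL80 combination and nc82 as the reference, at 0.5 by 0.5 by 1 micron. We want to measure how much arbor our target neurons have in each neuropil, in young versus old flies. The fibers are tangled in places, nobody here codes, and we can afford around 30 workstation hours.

I have no packages of my own, but I'd use Fiji with the CMTK registration GUI, both free and usable without coding. Measure GFP-positive volume per neuropil, since tangled fibers won't trace reliably at your resolution.

Register each nc82 channel to the JRC2018 template, using an affine then a warp step, and apply the result to GFP. Use the matching neuropil masks from Virtual Fly Brain, and inspect every alignment. Segment GFP with one threshold rule, or train Labkit on both ages if the background varies. GAL80 can leave whole cell groups labeled that it should remove, so check each brain's cell bodies against all the parent driver's types. Mask out cell bodies and other neurons, using their known anatomy, then use MorphoLibJ to measure labeled volume in each region. Report inseparable overlaps as mixed, and confirm any age effect there with a narrower driver.

Pilot three young and three old brains first. I'd allow five hours for that, twenty for batch processing and five for checks, which leaves twenty minutes per brain. If registration is slower, downsample nc82 to 1 or 2 microns. CMTK is easiest on Mac or Linux. If it won't run, or you need only a few neuropils, outline them blind in Fiji's Segmentation Editor, interpolating between slices.

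Report the fraction of each neuropil occupied, with each brain as one sample, and check native neuropil sizes, because warping hides shrinkage. GFP brightness and autofluorescence can change with age, so confirm that any difference holds at a higher and a lower threshold.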